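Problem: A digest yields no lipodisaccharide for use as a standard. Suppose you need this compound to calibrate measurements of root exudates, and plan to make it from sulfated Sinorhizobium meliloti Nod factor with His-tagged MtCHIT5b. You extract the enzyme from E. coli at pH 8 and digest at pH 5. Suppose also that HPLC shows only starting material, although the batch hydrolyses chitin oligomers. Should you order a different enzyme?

First compare your preparation with one made at pH 7.5, testing both at pH 5 and pH 7. MtCHIT5b does make the product you need, but your conditions can leave it undetectable even when oligomer digestion looks healthy. One suspect is the acidic buffer. You might also bet on activity being lost in handling or in extraction near the tagged protein's pI of about 9, or on a reaction that is just slow.

1. Halve one pellet and purify one portion as usual.

2. Sonicate the other on ice in 50 mM sodium phosphate, 300 mM NaCl and 10 mM imidazole, pH 7.5. Per 400 mL of culture, use 8 mL with 1 mg/mL lysozyme.

3. Bind to 0.2 mL of nickel resin, wash with 16 mL of buffer containing 20 mM imidazole, and elute with 0.3 mL containing 600 mM imidazole, adjusted to pH 7.5.

4. Immediately add 0.3 mL of glycerol and 141 µL of 500 mM sodium acetate, pH 4.0, to reach pH 7.0. Using it that day is cheap insurance. Check stored or dialysed stocks before trusting them.

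5. Dilute each preparation to 0.25 µg/mL in 100 µL of 25 mM potassium phosphate, pH 7.0, with 60 µM Nod factor, 0.5% DMSO and 10 µg/mL BSA. Set up matching reactions in pH 5 acetate, plus empty-vector and oligomer controls. Incubate for 12 hours at 37 °C.

6. Extract with n-butanol, dry, and redissolve in 1.2 µL DMSO. Run C18 HPLC in 35% acetonitrile with 40 mM ammonium acetate, and identify the lipodisaccharide by mass spectrometry.

7. If nothing appears, try more enzyme, other Nod factors and the known hydrolase MtNFH1.

Hold the order for now, and make your standard under whichever conditions give confirmed product, keeping the old purification if it serves equally well.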